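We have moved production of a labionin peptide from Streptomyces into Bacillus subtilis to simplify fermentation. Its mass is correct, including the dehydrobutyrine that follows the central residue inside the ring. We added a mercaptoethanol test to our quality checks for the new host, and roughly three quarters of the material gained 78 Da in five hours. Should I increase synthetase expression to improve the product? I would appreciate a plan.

Identify the crosslink before changing the strain: hydrolyze the peptide, derivatize it, and distinguish labionin from lanthionine by LC-MS. Also confirm that iodoacetamide adds nothing and that the ring resists fragmentation.

Your adduct need not mean unfinished cyclization. Labionin can make an adjacent dehydrobutyrine reactive enough for most of it to label within five hours, probably by bending it, despite the quaternary carbon next door. This has little testing across scaffolds, so treat verified Streptomyces material alongside. If the structure checks out and both label alike, leave expression as it is.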